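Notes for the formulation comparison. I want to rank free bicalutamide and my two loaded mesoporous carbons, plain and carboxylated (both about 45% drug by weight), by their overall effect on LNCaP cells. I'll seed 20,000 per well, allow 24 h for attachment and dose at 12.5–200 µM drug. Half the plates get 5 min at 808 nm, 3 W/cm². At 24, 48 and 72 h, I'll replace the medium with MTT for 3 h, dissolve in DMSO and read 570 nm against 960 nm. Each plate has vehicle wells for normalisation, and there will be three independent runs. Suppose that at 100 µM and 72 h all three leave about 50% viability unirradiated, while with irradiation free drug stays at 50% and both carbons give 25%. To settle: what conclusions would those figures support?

Let's start with what MTT assumes: the cells stay put, and the test material neither adds colour nor holds on to it. That suits soluble drugs on firmly attached cells, whereas we have a black adsorbent on LNCaP. At 100 µM we have about 43 µg/mL drug and 53 µg/mL carbon, or roughly 5–10 µg carbon per well in a 96-well plate.

Could that carbon distort the signal? Changing the medium removes some, and the 960 nm reference subtracts much of the remainder's broad absorbance. Carbon can also reduce MTT or retain formazan, although DMSO should extract most of the dye. These effects could shift the absolute percentages, so loaded particles in cell-free wells, with MTT or with preformed formazan, are useful checks. But the same carbon is present with and without irradiation. To invent our drop from 50% to 25%, it would have to swallow an additional half of the signal because of a brief exposure long before MTT was added. That is unlikely.

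Next, LNCaP cells attach loosely, so we could lose some when changing the medium. With gentle handling, routine losses should be shared by the vehicle wells. Extra detachment where irradiated carbon has injured cells is largely part of the overall effect we want to rank.

Finally, the carbon could kill by heating, whether or not it releases more drug. That is quite plausible at this power, and unchanged viability with free drug doesn't exclude it. It limits our explanation, but heating legitimately counts towards a formulation's total effect.

So at 100 µM and 72 h, we can conclude that the three formulations perform similarly without light, while with irradiation both carbons outperform free drug, roughly halving the remaining MTT viability. We have no evidence that carboxylation helps. Attributing the gain to triggered release or synergy would require drug-free carbons, with and without irradiation.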